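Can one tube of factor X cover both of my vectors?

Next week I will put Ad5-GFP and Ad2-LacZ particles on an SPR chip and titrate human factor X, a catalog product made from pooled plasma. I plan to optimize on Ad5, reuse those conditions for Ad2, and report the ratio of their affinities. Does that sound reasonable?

Check both types, because plasma factor X can disrupt SPR on some adenoviruses while looking fine on others. Try GGACK on one aliquot (125 µM, 30 minutes on ice), mock-treat another, dialyze separately, and compare repeat injections on fresh surfaces of each.

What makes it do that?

The cause is unconfirmed and the evidence slim. Trace factor Xa, which GGACK blocks, is one possibility, alongside other proteases or damaged protein, so treatment may not help.

Report your ratio if the aliquots agree and stay stable. If only the treated one behaves, use it throughout. Otherwise, hold the ratio back.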